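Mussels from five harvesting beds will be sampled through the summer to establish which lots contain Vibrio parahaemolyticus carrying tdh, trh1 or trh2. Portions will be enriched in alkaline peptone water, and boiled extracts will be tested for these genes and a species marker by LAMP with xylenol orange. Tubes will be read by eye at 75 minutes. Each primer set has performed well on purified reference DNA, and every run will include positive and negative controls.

**Primary rule.** A tube that fails to turn yellow will be accepted as negative only after its primer set has qualified in mussel extract. Amplification can occur without lowering the pH below the 6.7 needed for yellow. Simple colour scoring could therefore miss one gene while every control passes.

**Qualification.** Replicate portions of target-free mussel will receive 1 to 10,000 CFU of reference strains in tenfold steps, followed by the survey's enrichment and extraction. Each gene will be assigned three detection limits, by colour, by gel of the coloured reactions, and by buffered LAMP. It qualifies if colour matches the other readouts. Product on the gel from an unchanged tube will identify a failure of the indicator readout.

**Survey samples.** In species-positive lots, negatives for every gene that has not qualified will be repeated by buffered LAMP. Any that cannot be repeated will be recorded as "not detected by colour, unconfirmed".

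**Scope.** We will not presume which gene is weak, because little is known about how such losses carry over between foods.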